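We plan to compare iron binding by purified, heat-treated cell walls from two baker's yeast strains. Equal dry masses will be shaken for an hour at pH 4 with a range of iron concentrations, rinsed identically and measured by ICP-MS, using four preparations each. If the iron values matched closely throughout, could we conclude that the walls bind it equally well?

Matching iron totals can conceal a difference when something is regulating them. Growing yeast may buffer its essential metals, and a strain with defective uptake can contain normal iron while its molybdenum climbs.

Such compensation takes a living cell that can sense its supply and adjust. Purified, heated walls have no metabolism or working transport, so the iron they gain simply reflects what binds and survives the rinse.

So yes, you could. Subtract the usual blanks, express iron per dry mass, and report the difference with its confidence interval. A narrow interval around zero supports equal binding under those conditions.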